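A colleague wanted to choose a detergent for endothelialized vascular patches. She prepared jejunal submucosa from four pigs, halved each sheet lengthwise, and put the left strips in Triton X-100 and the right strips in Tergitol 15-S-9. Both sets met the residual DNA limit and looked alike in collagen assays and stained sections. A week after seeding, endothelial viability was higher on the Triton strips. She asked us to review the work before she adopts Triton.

These data cannot rank the detergents, even provisionally. Pig jejunal submucosa has a smooth region and a wrinkled region lying side by side, and her cut may have sent one to each bath. Day-7 endothelial viability can be roughly 40 percentage points higher on smooth tissue, enough to make the poorer detergent win. Matching DNA, collagen and histology do not exclude this, and more pigs cut the same way would repeat the bias.

She should inspect any offcuts or photographs, put chemical explanations aside, and repeat the work with both detergents in both regions.

1. Remove the serosa, then identify and photograph the regions. Go by appearance, since their position relative to the mesenteric border is not established.
2. Cut along the boundary. Record thickness and native DNA to support the labels, expecting wrinkled tissue to be thicker.
3. Divide each region of each pig between the detergents at random. This is the step that matters most. If she needs full-width sheets, she should cut across the gut and sample the two regions of each piece separately.
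4. Follow the cells for at least seven days, because the leader on day 1 may fall behind.
5. Calculate Tergitol minus Triton within each region of each pig. Report each region's mean difference and confidence interval, with pigs as replicates, and pool regions only if the differences agree.
6. Run mechanical tests separately by region and direction, since a detergent can stiffen one region and barely affect the other.

She should then compare smooth with wrinkled tissue under the same detergent to measure her own regional effect, as the evidence for its size is limited and its cause is unknown. The detergent ranking should hold across pigs and agree with cell spreading or tube formation. Even then, performance after implantation will need its own test.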